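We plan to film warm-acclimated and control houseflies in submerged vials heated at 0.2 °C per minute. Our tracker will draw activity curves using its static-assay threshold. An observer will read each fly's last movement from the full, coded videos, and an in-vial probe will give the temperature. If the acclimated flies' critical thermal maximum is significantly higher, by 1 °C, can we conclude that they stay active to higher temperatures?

A cutoff taken from one assay into another catches my eye, because a single false signal can postpone a last-event endpoint. On ramps, a static threshold can overestimate the thermal maximum even though it scores static knockdown early, probably because bubbles or flicker after coma count as movement. That is why automated bias needs establishing for each assay type.

For this to happen, however, the software must choose the endpoint. Yours comes from someone watching the fly, and the threshold touches only the curves. So yes, draw that conclusion, and report the difference with its confidence interval as usual.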